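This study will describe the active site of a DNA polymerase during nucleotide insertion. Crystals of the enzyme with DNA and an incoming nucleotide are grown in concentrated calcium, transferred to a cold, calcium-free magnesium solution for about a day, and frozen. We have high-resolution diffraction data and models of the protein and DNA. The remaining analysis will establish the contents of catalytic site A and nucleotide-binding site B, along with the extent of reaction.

Our first model of site A will be a mixture of calcium and magnesium. Calcium from crystallization can still fill about 70-80% of this site after a day in concentrated magnesium, so considering only magnesium and sodium could miss its main occupant.

Neither magnesium at site B nor abundant product will count as evidence that site A has exchanged. Site B can exchange separately, perhaps along with the nucleotide. Product accumulates throughout the soak, whereas metal occupancy describes the moment of freezing.

1. We will list every cation the crystals encountered, then place calcium at 0.7 and magnesium at 0.3 as alternatives in site A.

2. We will refine these occupancies with their sum limited to one and their B-factors near those of the coordinating atoms. Site B and the reactant/product fractions will be refined independently. Runs from other starting occupancies will test convergence.

3. We will check whether a light ion alone leaves positive difference density or an unusually low B-factor. We will also refine calcium alone to occupancy p and estimate its fraction as (18p − 10)/8, assuming a full site. A p near 0.56 is compatible with no calcium.

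4. We will measure metal-oxygen distances under loose restraints, expecting about 2.1 Å for magnesium, 2.3-2.5 Å for calcium or sodium, and intermediate values for mixtures.

5. Where possible, we will look for calcium in an anomalous difference map. An absent peak will count only if sulfur or phosphorus peaks are visible.

Occupancies will be reported as approximate. The starting ratio rests on limited evidence, and exchange may be complete with other enzymes, warmer soaks, or less calcium. If there is no excess scattering, we will accept magnesium, sodium, or an empty site as the data indicate.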